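Dear colleague,

Young malaria parasites show up as green-rimmed bodies on a fresh mosquito gut stained with one fluorescent antibody. Fix the gut in paraformaldehyde first and it can appear uninfected, probably because the recognised fold has changed.

Protein purifiers meet something similar when a histidine-tagged protein, fused to a positively charged peptide, slips past nickel resin. Incubation with mild detergent improves capture, possibly by uncovering the tag. Both warn that possessing a site doesn't guarantee presenting it.

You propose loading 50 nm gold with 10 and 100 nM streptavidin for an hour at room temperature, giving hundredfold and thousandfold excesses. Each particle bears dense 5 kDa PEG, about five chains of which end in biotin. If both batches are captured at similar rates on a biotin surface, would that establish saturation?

Your sites end where their neighbours end, and poorly presented sites can give weak signals across a range of doses. Like the tag, your biotin may be there but unreachable, so you could mistake two nearly empty batches for full ones and underestimate their capacity. Unlike the fixed parasite's site, it is probably just buried, which calls for a change of geometry.

Matching PEG lengths bring association down to some 10²–10³ M⁻¹s⁻¹. Expect both batches to reach only about a tenth of full loading or less, with most particles bare. Make a reference with 5 kDa tethers in 3 kDa PEG, and raise streptavidin to about 2 µM to confirm a plateau. Judge your batches against its initial capture rate at the same particle concentration, and use that shorter background for future preparations.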